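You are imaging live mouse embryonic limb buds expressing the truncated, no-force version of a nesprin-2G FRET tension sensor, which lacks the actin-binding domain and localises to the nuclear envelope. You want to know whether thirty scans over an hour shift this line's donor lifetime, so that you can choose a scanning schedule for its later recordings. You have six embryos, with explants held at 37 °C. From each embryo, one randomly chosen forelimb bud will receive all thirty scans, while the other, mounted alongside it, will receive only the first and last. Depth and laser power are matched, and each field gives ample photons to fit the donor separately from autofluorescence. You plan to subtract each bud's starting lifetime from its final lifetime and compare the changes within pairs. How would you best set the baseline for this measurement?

Donor lifetime can differ between embryos and between fields before scanning has had any effect, so each bud needs its own starting value. The first scan supplies that. It delivers a little light itself, but equally to both buds, and with ample photons I would gain little by averaging extra starting scans while adding exposure to the control.

An hour in culture could shift lifetime through changes in pH, temperature or tissue health. However, the two buds come from one embryo and sit side by side at 37 °C for the same hour, so shared drift drops out when I compare their changes. Random assignment guards against my favouring the healthier bud, and depth and power are matched. Autofluorescence could mimic a shift as the donor fades and background contributes more of the signal, but I have enough photons to fit the two separately.

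Can I trust a no-force sensor to stay constant? Without its actin-binding domain it should be insensitive to actin-generated tension, but its fluorophores remain sensitive to light. Bleaching the acceptor would reduce energy transfer and lengthen the donor lifetime, and other photochemistry could shorten it. Either would appear as a larger change in the heavily scanned bud, which is exactly the effect I want to measure. A donor-only line might help explain such a shift, but I can choose a schedule without knowing the mechanism. And since the later recordings use this same line, I am not extrapolating to another construct.

Strictly, the comparison measures the effect of twenty-eight additional scans, which is close enough for my purpose. I am confident that it isolates that effect, though I cannot know how small a shift six pairs will resolve until I see their scatter.

I would keep the baseline as planned, subtracting each bud's first lifetime from its last and then subtracting the control's change from its partner's. If the confidence interval for the mean of those six differences excludes shifts large enough to matter in later recordings, I will use the thirty-scan schedule.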